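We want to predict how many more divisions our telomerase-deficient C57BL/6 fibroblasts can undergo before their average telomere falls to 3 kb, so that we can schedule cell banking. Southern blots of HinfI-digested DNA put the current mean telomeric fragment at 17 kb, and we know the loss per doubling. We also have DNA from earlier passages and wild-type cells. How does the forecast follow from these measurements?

Dividing 17 − 3 kb by the loss rate overestimates the remaining divisions, because mouse HinfI fragments include roughly 10 kb of subtelomeric DNA.

Write mean fragment length as M = S + T, where S is subtelomere and T is repeat tract. Only repeats bind the probe, so at equal DNA loading, total lane signal I is proportional to T. Hence M = S + kI.

Run all passages and wild type, equally loaded, on one gel. Regress M on I and read S at zero signal. Divide M − S − 3 kb by the loss rate. Your reserve is nearer 4 kb than 14.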